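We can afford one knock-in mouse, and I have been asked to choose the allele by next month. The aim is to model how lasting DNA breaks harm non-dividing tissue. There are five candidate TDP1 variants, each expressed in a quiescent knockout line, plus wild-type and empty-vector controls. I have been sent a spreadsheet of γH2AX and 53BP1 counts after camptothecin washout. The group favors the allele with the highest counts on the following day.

The mouse is meant to carry the allele that leaves the most breaks, and this spreadsheet tells me which leaves the most signaling. Those could be different alleles. Both markers can fade in a particular genotype while its DNA remains severed, and with a shared pathway they would fade together. Our best candidate might be sitting among the rejects. Confirming only the favorite would never reveal that, so all seven lines get neutral comets before I recommend anything.

First I will pilot the exposure, beginning at 25 µM camptothecin for an hour and aiming for readable tails that do not saturate. I need untreated, washout and 24-hour serum-free recovery samples, each with a vehicle match. I will redo the foci alongside, with some earlier times too, so that a dose difference cannot explain a mismatch.

After embedding and lysis, the slides run for an hour at 0.5 V/cm in cold 300 mM sodium acetate, 100 mM Tris, pH 8.3. Anything apoptotic-looking goes in its own column.

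For each of at least three independent repeats, I will subtract control from treated mean tail moment to get E(t). My shortlist follows E(24), with E(24)/E(0) beside it to show the proportion persisting. Alleles I cannot separate stay level.

If an allele has tails but few foci, I will fuse recovered cells to mitotic cells, roughly five to one, using 50% polyethylene glycol. After an hour in demecolcine at 37 °C, I will make Giemsa-stained spreads and count fragments beyond the untreated level. An excess would confirm breaks that the staining overlooked.

I also want expression blots and a comparison with empty vector, because a dead enzyme may block backup repair and behave differently from a null. The grounds for expecting a reversal are slim, and no correction factor can rescue the spreadsheet. The favorite may still win, but I will nominate it only on measured breaks.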